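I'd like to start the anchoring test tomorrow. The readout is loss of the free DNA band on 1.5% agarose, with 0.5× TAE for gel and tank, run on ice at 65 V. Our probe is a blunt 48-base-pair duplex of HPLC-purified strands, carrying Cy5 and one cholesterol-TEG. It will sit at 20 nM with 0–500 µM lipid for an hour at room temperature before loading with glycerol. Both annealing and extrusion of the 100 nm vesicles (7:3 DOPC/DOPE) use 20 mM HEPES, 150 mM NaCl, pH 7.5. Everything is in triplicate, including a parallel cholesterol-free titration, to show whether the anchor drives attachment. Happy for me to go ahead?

A 100 nm vesicle contains roughly 90,000 lipids, so 500 µM lipid provides about 6 nM vesicles. Complete binding of 20 nM probe would place only three or four duplexes on each, against some 30,000 square nanometres of surface. Even at 50 µM lipid there would be only about 35. Membrane area is therefore in large excess over the upper part of the titration, and crowding should not conceal attachment. An hour is ample for diffusion and cholesterol insertion.

A 10 µL load contains 200 fmol of Cy5, comfortably measurable on a fluorescence gel imager. The duplex is about 16 nm long and travels readily through 1.5% agarose, whereas nearly neutral vesicles carrying a few duplexes should stay in or near the well. Measuring the free band also avoids having to recover that material quantitatively.

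The fall in salt on loading threatens little. A 48-base-pair duplex should remain tens of degrees below its melting temperature in cold 0.5× TAE. The annealing and extrusion buffers match, so there is no osmotic step during binding, and later leakage of vesicle contents would not itself release a membrane anchor. At 30%, DOPE remains in a bilayer with DOPC.

A single cholesterol binds reversibly, so some probe may escape during the run. That risk would tend to understate binding and would matter for an equilibrium constant, but the question here is whether attachment depends on the anchor. Cooling and rebinding to the excess membrane both favour retention. Self-association of a singly modified, highly charged duplex is unlikely at 20 nM, and the zero-lipid lane would expose it. HPLC purification limits the unanchored fraction. Finally, with zwitterionic lipids and no added divalent cations, attachment through the DNA itself should be weak, and the cholesterol-free titration measures that along with any contribution from Cy5.

Go ahead tomorrow as planned. Lipid-dependent loss of the free band with cholesterol, alongside a persistent band without it, would show that the anchor drives attachment.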